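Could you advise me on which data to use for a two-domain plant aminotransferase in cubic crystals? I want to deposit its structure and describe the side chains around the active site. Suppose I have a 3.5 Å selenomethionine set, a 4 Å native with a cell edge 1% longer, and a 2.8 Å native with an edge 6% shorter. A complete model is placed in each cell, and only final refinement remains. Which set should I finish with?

Most people would take the sharpest data, and here that is right. Cell closeness matters when weak phases are being improved by averaging density between crystals. In at least one cubic two-domain protein, a close-cell partner helps, while a sharper, shrunken one reportedly gives unreadable maps. Your complete model is already placed, so no density has to pass between cells. Run rigid-body refinement by domain, then refine coordinates and B factors, watching R-free and the difference maps. Finish and deposit against the 2.8 Å native.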